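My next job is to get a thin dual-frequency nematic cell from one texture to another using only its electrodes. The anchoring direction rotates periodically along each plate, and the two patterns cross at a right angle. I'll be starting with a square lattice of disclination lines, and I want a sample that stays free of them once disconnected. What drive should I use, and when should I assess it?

The texture I keep forms as the director relaxes, and after a fixed low-frequency drive it can include part of the old lattice. So I'll bracket the crossover at my working temperature and sweep downward at constant amplitude. For 1952H, that means 5 kHz to 1 kHz at 8 Vrms. Then I'll hold below crossover and disconnect, allowing tens of seconds for switching. This whole route is known to leave fewer defects in 1952H and 1999A, though some can persist. I'll assess the relaxed cell at zero field, including a look without polarizers.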